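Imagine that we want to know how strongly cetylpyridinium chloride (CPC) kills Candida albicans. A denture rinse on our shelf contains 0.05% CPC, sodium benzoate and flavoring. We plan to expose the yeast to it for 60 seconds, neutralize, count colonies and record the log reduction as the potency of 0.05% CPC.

Begin with what the counts measure:

R = log10(control survivors / treated survivors).

The yeast meets every ingredient at once, so R(rinse) = R(CPC) + D, where D is the net effect of the remaining formulation. One measurement cannot determine both terms.

D can also be negative. Against SARS-CoV-2 in vitro, benzoate weakens CPC, and a benzoate-containing rinse can give about 3 log10 in 30 seconds where 0.07% CPC exceeds 5. That means roughly a hundredfold more survivors, or worse. Suppression is unproven for Candida, so D has to be measured here.

The design follows from the equation:

1. Test 0.05% CPC alone to obtain R(CPC).
2. Add each suspect excipient to a separate portion at its product concentration, beginning with benzoate. Its effect is R(CPC + excipient) − R(CPC).
3. Run the rinse alongside to obtain D, keeping pH, soil load and contact time identical throughout.

If no colonies grow with or without an excipient, shorten both exposures until subtraction is possible. Record the 60-second result from step 1 as CPC's potency.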